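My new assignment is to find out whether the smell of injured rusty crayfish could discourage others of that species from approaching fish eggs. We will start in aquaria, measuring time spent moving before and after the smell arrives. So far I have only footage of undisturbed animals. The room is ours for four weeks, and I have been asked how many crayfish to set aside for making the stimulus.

My first thought was one per morning, but then every date would have its own donor, and I would kill a lot of animals. Northern crayfish wound rinse tolerates about a month in the freezer and considerable dilution, which lets three donors supply a whole experiment. Mine is another species, though, and labs disagree about freezing, so I have to verify that it carries over.

I will begin by comparing fresh rinse, frozen rinse and water, with both rinses diluted tenfold. The fresh treatment is essential. Without it, a failure could mean either that freezing ruined the cue or that my assay detects nothing.

If both rinses slow the animals similarly relative to water, I will pool three donors of mixed sex, collecting 100 mL from the cut surfaces of each. The filtered pool goes immediately to −20°C in daily portions. After thawing and diluting, I have about 3.5 hours to dose at 20 mL per 10 L. Water trials every week should reveal fading. I will request three donors, plus those for the pilot.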